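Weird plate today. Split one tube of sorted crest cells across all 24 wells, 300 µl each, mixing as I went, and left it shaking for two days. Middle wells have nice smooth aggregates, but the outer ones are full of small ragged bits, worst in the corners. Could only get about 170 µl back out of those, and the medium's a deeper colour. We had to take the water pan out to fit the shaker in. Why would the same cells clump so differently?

Your outer wells almost certainly dried down because the water pan was out. Edges, and especially corners, evaporate fastest. Going from 300 to 170 µl concentrates the salts nearly 1.8-fold, which explains the deeper colour and would stress cells enough to leave ragged fragments.

For the next run:

1. Restore the humidity with a few open dishes of sterile water wherever they fit. Check that the shaker is rated for a humid incubator.
2. Put cells in the central eight wells and fill the outer sixteen with 1 ml of sterile water or PBS. You'll need three plates for 24 samples.
3. Test first with medium alone for two days, comparing recovered volumes with a freshly filled well. Aim for less than about 5% loss.

If wells still dry out, check whether the shaker is warming the plate. If the incubator has to stay dry, secure the plate in a loosely lidded box with wet sterile gauze, so CO2 can still get in.

Exclude today's outer wells, since topping up won't undo the damage. Measure what's left in the middle ones before trusting those, because even smooth aggregates may have grown in concentrated medium.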